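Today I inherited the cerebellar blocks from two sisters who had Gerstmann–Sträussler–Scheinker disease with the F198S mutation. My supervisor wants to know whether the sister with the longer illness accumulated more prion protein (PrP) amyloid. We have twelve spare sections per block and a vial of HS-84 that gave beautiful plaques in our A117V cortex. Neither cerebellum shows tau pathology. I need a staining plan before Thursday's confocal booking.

My first instinct is to count all HS-84 fluorescence as PrP, but that assumes the dye binds these cores. In F198S cerebellum, both HS-84 and pFTAA can skip thioflavin-positive cores and label the material around them, probably Aβ. Ruling out tau does nothing to rule that out, and success in A117V does not transfer. I could end up ranking the sisters by their Aβ.

I will therefore use four consecutive sections from each block for thioflavin S, HS-84, mid-region PrP and Aβ, keeping formic acid away from the dye slides. Our A117V cortex goes into the same run to prove the staining worked.

I will find cores using thioflavin and PrP first, then score HS-84 in centres and rims separately. This behaviour rests on sparse observations, and the sisters may differ, so each needs checking.

Unless HS-84 reproduces those cores, I will measure with thioflavin S, trimming away Aβ rims because it binds them too. Each sister's load is then 100 × confirmed core area / tissue area sampled.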